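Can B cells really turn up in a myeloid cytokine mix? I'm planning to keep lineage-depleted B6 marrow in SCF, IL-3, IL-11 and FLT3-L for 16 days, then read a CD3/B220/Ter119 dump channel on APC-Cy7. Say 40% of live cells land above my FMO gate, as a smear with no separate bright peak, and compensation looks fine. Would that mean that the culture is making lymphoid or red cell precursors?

That plot wouldn't show it. The first suspect is mast cells, which can make up most of this culture by day 16 and can take up your dump antibodies nonspecifically at staining. Good compensation doesn't exclude this, and neither does an FMO, since the antibodies that would stick aren't in it.

Run one more tube, processed the same way. Leave the rest of your panel intact and exchange the three dump antibodies for APC-Cy7 isotype controls at matching isotypes and concentrations. If it stains higher than the FMO, move the gate above its smear. Don't count on Fc block instead, as it isn't established that it prevents this.

Add FcεR1α on a free channel beside CD11b/Gr-1, and list lineage-negative cells as FcεR1α-positive or FceR1α-negative. Also check that fresh marrow positives pass the new gate. It can cut off weak true signals, and isotypes may stick more or less than your antibodies do.

If the isotype reproduces the smear and nothing exceeds it, report no detectable lymphoid or erythroid differentiation.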